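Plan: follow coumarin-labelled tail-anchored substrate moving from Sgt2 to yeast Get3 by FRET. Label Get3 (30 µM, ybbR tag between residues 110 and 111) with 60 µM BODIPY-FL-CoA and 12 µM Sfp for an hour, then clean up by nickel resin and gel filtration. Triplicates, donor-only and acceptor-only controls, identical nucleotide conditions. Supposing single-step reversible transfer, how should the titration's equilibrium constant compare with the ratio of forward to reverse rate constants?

The two should agree. For Sgt2·substrate + Get3 ⇌ Get3·substrate + Sgt2, the forward and reverse fluxes balance at equilibrium, so K = k(forward)/k(reverse). Both rate constants are second order, obtained from the dependence of the observed rate on the receiving chaperone's concentration. K is therefore dimensionless and equals the substrate's dissociation constant for Sgt2 divided by that for Get3.

Incomplete or perturbing labelling is what might undo this, since Get3 could be a mixture of species that accept substrate differently. However, a twofold excess of dye-CoA and 12 µM Sfp require only about 2.5 turnovers per enzyme in an hour, so labelling should be extensive, and the cleanup removes free dye. Any remaining unlabelled Get3 carries the same tag and should mainly reduce the FRET amplitude, leaving the rates and normalised titration unchanged. If the tag or dye shifts Get3's affinity, that shift enters both the titration and the kinetics, because both use the same labelled protein. It could move K away from the wild-type value without breaking the equality. Matching nucleotide conditions keeps Get3 in the same state for both measurements, and the single-fluorophore controls account for bleed-through and direct acceptor excitation.

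The expectation holds. With Get3 concentration expressed consistently as dimer, the titration's equilibrium constant should equal the forward rate constant divided by the reverse, within the propagated error of the triplicates.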